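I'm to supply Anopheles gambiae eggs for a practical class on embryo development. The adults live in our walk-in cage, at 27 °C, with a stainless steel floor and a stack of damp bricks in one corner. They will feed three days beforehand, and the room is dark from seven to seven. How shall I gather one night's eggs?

Whatever container I use will be a speck on a wide, gleaming surface. An animal searching for a small target can settle for anything that gives a similar cue, especially if there is far more of it. To a gravid female, steel probably passes for water, and an unlit dish is easily missed. Whatever the reason, this species often lays on such floors in the dark. I could run short for the class and wrongly blame the blood meal.

So I won't leave the cage wholly dark. Limited practical experience favours dimly lighting the dish itself. Before dusk I'll put a soaked sponge, covered with filter paper, in a 16 cm dish next to the bricks. I'll aim a cool lamp at it, just bright enough to pick it out, and make sure the room timer can't cut its power. It stays on until morning, when I'll lift the dish and inspect the floor.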